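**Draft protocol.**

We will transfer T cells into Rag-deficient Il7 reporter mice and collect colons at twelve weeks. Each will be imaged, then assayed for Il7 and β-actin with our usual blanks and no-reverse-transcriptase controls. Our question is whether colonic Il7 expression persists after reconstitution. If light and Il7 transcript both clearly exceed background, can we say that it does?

**Comments.** This pairs a total with a ratio, which can disagree when treatment changes the reference. T cells can shrink the epithelium, dimming the colon while normalisation cancels the loss. Il7/β-actin may even rise, probably as IL-7 consumption relieves repression. Labs disagree, so check that before any future claim about amounts.

The effect distorts comparisons of magnitude, though, and you are asking about presence. No change in actin can create Il7 transcript, so your conclusion would stand.

1. Confirm engraftment as usual.
2. Image each colon against background.
3. Run qPCR with the planned controls.
4. Report persistent expression if both signals are clearly positive.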